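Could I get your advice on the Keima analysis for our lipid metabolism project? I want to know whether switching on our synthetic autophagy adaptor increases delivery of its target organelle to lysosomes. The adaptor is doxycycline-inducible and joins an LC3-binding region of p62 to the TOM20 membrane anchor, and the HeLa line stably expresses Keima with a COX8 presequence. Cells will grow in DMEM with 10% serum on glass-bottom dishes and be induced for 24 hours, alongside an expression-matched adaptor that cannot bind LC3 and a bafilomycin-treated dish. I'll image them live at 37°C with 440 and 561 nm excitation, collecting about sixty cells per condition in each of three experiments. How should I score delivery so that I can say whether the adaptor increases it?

The TOM20 anchor places the adaptor on the mitochondrial outer membrane, and the COX8 presequence places Keima in the matrix, so the reporter follows the organelle being targeted. Their different positions are no obstacle, since engulfment carries the matrix along. Keima also resists lysosomal proteases, making it suitable for measuring delivery accumulated over 24 hours, and live imaging preserves the pH difference it needs.

Comparing induced with uninduced cells would mix LC3 recruitment with the effects of doxycycline on mitochondrial translation and of extra protein in the outer membrane. The induced, expression-matched binding mutant shares both, so it is the right reference. Bafilomycin changes much more than adaptor activity, but it neutralizes lysosomes and thus serves well to establish which signal depends on acidity. Differences in reporter expression or mitochondrial mass could distort raw 561 nm brightness, and lysosome clustering could distort puncta counts. A ratio-based measure normalized within each cell largely avoids these problems. Nothing in the design therefore calls for a different reporter or another control, and the standard analysis can be used with high confidence.

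Subtract background, outline each cell and mask the pixels with Keima signal in either channel. Calculate the 561/440 ratio for each pixel, and define acidic pixels using a cutoff at the upper end of the bafilomycin distribution, applying the same acquisition settings and cutoff to all conditions within an experiment. Score each cell as acidic Keima area divided by total Keima area. Choose fields without viewing the 561 nm channel so that striking cells are not favored.

Average the roughly sixty cells to one value per condition per experiment, and compare active adaptor with binding mutant as three paired replicates, reporting the effect size and confidence interval. A consistent increase over the mutant, in signal that bafilomycin suppresses, supports the statement that the adaptor increases mitochondrial delivery to lysosomes through its LC3-binding region.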